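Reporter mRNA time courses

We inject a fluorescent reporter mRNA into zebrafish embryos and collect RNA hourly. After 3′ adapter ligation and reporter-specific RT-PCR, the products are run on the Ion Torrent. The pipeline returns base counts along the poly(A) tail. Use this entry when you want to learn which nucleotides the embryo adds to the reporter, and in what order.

1. Reserve RNA from each time point before ligation. Amplicons can greatly exaggerate uridine at the tail's start, and reprocessing them cannot rule this out.
2. Record the RT primer, because terminal thymidines discriminate against U-ended tails.
3. Locate the junction using the reporter template, so that encoded bases are not counted as additions. Divide each position's uridines by the tails extending that far, since lengths vary.
4. Always make ribodepleted RNA-seq libraries from the reserve. This is the essential control, because it avoids the anchored PCR that Sanger clones would share. Collect a few dozen junction reads per sample to distinguish about half from a few percent.
5. Compare the occurrence, frequency and position of non-A bases, recording counts for both methods, because one feature can agree while another fails.
6. Propose an order of addition only when junction uridine replicates and single reads show adenosine following it. Otherwise, report an amplicon observation that could be technical.
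7. Verify length changes on a gel, because sequencing tends to read tails short.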